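ATG2A sits between two membranes, holding them together while lipids pass through it. Some mutants meant to stop that passage can also weaken the hold. When they fail to rescue a cell, you cannot tell which loss is responsible, even if the protein is abundant and correctly located.

Now take the repair protein 53BP1. Change certain phosphorylation sites to alanine and its partner DYNLL1 binds less well, probably because it touches those residues too. Phosphorylation then gets undeserved credit. In both stories, the mutation does more than its name tells you.

Let's carry that into a scheduling problem.

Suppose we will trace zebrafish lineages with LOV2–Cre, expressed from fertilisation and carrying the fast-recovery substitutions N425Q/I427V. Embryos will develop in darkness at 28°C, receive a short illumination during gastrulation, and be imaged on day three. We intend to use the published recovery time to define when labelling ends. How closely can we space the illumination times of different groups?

Notice that the timetable rests on a mutation doing only its advertised job. When jobs share residues, that is a gamble. Our advertised job is resetting, and the counterpart of membrane holding or partner binding is keeping Cre quiet. If that fails, cells get labelled outside our window, and we assign their descendants to the wrong stage.

In yeast, this variant leaks, as recovery mutants of that fusion often do, possibly through a destabilised dark fold. The picture across labs is mixed, so in fish we should expect trouble provisionally and look. Raise unlit and lit siblings to day three for the parent and several variants. Keep only those that stay quiet and still respond. Then vary the gaps between pulses to estimate shutoff in the fusion. A domain that resets over ten times faster alone may manage only about twice as fast when attached, so space your groups using the shutoff you measure.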